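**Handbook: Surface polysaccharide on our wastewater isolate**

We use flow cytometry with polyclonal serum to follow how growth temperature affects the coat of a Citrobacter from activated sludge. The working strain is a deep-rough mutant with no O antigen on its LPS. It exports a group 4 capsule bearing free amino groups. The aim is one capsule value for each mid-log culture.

1. Pellet once and, before any washing, agitate overnight at room temperature in PBS with 0.5% formalin. Live staining can give low, scattered readings, whereas formaldehyde probably secures loose capsule through its amino groups.
2. Only then wash and stain. Polyclonal binding can survive fixation, but fixing afterward cannot recover lost polymer.
3. Subtract the secondary-only mean to remove background.
4. Initially compare live and fixed portions, because the evidence covers just one polymer. Keep fixation if signals strengthen and stabilize while polymer-negative and preimmune controls stay negative.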